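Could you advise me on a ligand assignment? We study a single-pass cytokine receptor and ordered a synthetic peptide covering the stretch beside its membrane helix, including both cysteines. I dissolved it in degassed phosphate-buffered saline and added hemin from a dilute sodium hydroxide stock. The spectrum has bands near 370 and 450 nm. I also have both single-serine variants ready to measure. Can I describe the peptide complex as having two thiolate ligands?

Yes, that is the appropriate working assignment. Ligand counts can mislead when a membrane fragment is held in detergent, which may displace a cysteine while heme remains bound. Your peptide is dissolved in plain buffer, so there is no reason to compare detergents.

Go ahead and scan both variants at matching peptide and hemin concentrations, with a hemin-only control. Loss of the split band in each would implicate both cysteines. Confirm thiolate binding by electron paramagnetic resonance, and limit the claim to the peptide, since the full receptor may differ.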